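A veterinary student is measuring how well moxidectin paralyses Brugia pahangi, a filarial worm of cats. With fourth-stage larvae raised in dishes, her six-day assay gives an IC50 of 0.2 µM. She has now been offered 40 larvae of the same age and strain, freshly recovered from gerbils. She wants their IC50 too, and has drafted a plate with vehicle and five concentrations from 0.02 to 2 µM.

Question 1. Why might her plate yield no curve?

Answer. Every dose could be too weak. In heartworm, cultured larvae remain motile despite stunted development, and host-reared ones can require roughly two orders of magnitude more moxidectin. Her cultured Brugia may be similarly fragile.

Question 2. What should she set up instead?

Answer. She should reach 300 to 1,000 times the cultured IC50, placing most larvae at high doses. Vehicle plus 0.2, 2, 10, 30, 60 and 100 µM would serve, provided nothing precipitates in complete medium. She should match the control to the highest solvent level and report nominal concentrations. She then fits percentage immotile at concentration C to bottom + (top − bottom) × C/(IC50 + C). Responses that stay below 50% give only a lower bound, and a missing plateau makes the estimate approximate.

Question 3. Could she simply multiply her old IC50 by the heartworm factor?

Answer. No. That factor is thinly supported and may differ between species. She should assay both kinds of larvae together and compare their length and moulting.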